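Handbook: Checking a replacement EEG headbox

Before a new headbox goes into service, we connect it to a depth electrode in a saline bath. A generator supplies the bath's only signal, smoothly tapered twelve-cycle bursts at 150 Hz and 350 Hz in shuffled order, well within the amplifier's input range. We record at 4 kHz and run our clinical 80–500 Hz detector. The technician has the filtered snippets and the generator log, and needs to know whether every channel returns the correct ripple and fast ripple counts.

In patients, brief gamma bursts below 80 Hz can leak through the filter and pass for ripples, so their frequencies must be measured on unfiltered data with a wider search. Here the bath receives only 150 Hz and 350 Hz bursts. Both lie comfortably inside the passband, and there is no slower oscillation to leak in. The filtered snippets are therefore suitable for the ordinary procedure.

1. Match each detection to the generator log by time. This keeps missed bursts and noise triggers from canceling out in the totals.
2. Compute each matched snippet's power spectrum and take the largest peak between 80 and 500 Hz. The filter leaves these peaks essentially where they were.
3. Call peaks under 250 Hz ripples and the rest fast ripples, since both test frequencies are far from that boundary.
4. Compare the counts and labels with the log, channel by channel, because a pooled total can conceal one bad input.
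5. Reseat the connector and repeat the run on any discrepant channel, so that a loose contact is not blamed on the headbox.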